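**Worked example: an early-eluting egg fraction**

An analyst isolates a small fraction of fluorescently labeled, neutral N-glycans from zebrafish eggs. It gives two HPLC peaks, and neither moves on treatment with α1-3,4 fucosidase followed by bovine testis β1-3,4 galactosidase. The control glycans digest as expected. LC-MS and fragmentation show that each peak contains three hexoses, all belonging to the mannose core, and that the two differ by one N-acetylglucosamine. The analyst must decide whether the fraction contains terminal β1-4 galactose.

A hasty verdict of "unresolved," prompted by the source alone, would discard a sound negative result. Unchanged peaks mislead when an antenna ends in galactose attached β1-4 to another galactose, as some in zebrafish eggs do. Such an ending defeats bovine galactosidase and also keeps fucosidase from removing the antenna's fucose.

However, a capped antenna requires two hexoses beyond the core, and both of these glycans have none to spare. The digests can therefore be read in the usual way. The analyst should record terminal β1-4 galactose as absent and move to the next fraction.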